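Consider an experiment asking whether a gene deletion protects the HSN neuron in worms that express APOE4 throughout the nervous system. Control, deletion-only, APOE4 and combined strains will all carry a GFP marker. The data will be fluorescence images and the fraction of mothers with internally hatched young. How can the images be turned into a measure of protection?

Start with what forms the image. A soma's appearance depends on the reporter as well as on health. Deleting ptl-1, for example, makes it look larger and dimmer without increasing internal hatching (bagging), so soma measurements can mislead.

The proximal axon's route is nearly always normal at L4, yet by adult day 3 APOE4 makes abnormal routes nearly three times as common as in controls. Discarding these as guidance errors discards signal. Therefore, image on day 3.

Larvae might distort the route, so sterilize every imaging group. Viewing angle changes apparent bends, so accept only strict side views.

Scoring blind, calculate f = abnormal axons / axons scored. Abnormal means an extra turn of about 90°, an atypical stretch at about 45° or an anterior hook. Compare the underlying counts by chi-squared test.

Blebbing, beading and loss also track bagging, so they get a separate count, with loss confirmed independently of GFP.

Finally, shape is not function, and path scoring is unproven for modifiers beyond ptl-1. Accept f as evidence of rescue only if it orders all four strains as bagging does in fertile worms.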